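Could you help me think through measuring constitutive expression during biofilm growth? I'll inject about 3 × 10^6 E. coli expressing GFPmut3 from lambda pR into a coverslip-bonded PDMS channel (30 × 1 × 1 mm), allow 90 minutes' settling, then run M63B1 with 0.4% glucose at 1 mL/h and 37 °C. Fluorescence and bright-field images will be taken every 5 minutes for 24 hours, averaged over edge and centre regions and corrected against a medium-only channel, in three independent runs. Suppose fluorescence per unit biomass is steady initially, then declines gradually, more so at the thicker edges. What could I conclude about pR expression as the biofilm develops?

The obvious reading is that pR expression falls as the biofilm matures, especially where it is thickest. That requires fluorescence to track the amount of GFP made, but GFPmut3 needs oxygen to form its chromophore.

Air-saturated medium carries only about 0.2 mM oxygen against your 22 mM glucose, so oxygen runs out first. Flow and permeable PDMS replenish it, but densely packed, respiring E. coli can exhaust it within tens of micrometres, and the glass supplies none. Buried cells can then keep making GFP that stays dark while growth dilutes the mature protein. That predicts your pattern even with unchanged expression: an initially steady ratio, then a decline that is strongest in thick regions. Scattering in thick biofilm can also reduce the collected fluorescence.

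You therefore couldn't conclude that pR expression declines. Limited GFP maturation is a likely explanation, although a real change could coexist with it. To separate them, drive an oxygen-independent reporter such as FAST from the same promoter, or immunoblot for GFP relative to total protein.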